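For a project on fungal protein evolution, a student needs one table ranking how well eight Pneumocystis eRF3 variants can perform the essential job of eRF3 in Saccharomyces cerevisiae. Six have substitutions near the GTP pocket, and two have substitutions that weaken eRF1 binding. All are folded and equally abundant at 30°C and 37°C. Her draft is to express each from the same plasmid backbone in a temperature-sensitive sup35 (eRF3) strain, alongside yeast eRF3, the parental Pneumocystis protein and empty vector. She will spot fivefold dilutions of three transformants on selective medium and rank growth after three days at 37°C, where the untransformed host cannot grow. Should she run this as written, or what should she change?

The routine parts of this design are adequate. Equal folding and abundance at both temperatures remove the obvious objection that heat would selectively destabilise some variants. A common backbone and three transformants limit clonal artefacts. Fivefold dilutions resolve only substantial differences, but that suffices for a table allowing ties, and the parental protein controls for the species mismatch.

The weakness is what remains in the host. Failure to grow at 37°C shows that the resident eRF3 supplies less activity than growth requires. It does not show that the protein is absent or inert. Termination factors are far less numerous than ribosomes and work catalytically, and yeast tolerates considerable eRF3 depletion. A residual pool just below the growth threshold could therefore be a large share of the activity in a weakly rescued cell.

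That would matter less if it added equally to every variant, but these variants have different defects. A GTP-pocket mutant may still bind eRF1, either sequestering it from the resident protein or stabilising it and assisting residual termination. A weak binder would do less of either. Growth could thus reflect how each class interacts with the temperature-sensitive protein, changing the very order the table is meant to report, though labs have reported mixed results on such interference. Empty vector cannot reveal this, because the interaction requires both proteins.

Repressing the resident gene would also leave some protein. Deleting it removes the ambiguity, at the cost of obtaining a standard strain and adding one counterselection step.

She should switch to plasmid shuffling in a sup35 deletion strain carrying SUP35 on a URA3 plasmid. Introduce the same variants and controls under another marker, counterselect on 5-FOA, confirm loss of the covering plasmid, and rank survivors by spotting at 30°C, scoring those without survivors as noncomplementing. Distortion by the resident protein is an unproven risk, but I am confident the shuffle better supports this table.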